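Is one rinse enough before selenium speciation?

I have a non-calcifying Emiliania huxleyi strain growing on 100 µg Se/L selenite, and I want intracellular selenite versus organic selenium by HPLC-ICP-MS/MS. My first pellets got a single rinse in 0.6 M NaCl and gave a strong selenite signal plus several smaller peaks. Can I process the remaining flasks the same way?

I wouldn't, because part of that signal is probably selenite stuck outside the cells, which NaCl alone removes poorly. Add 25 mM sodium phosphate and 2.4 mM NaHCO₃ to your saline, adjust to pH 7.5 and chill. Use it for all of three washes, spinning at 3,800 × g for 10 minutes at 4 °C.

These conditions are workable but not optimized. Test them on extracts from each round against saline-only controls, since a blank rinse cannot reveal bound selenite. Organic selenium per cell should stay level. If selenite is still dropping, try a fourth wash.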